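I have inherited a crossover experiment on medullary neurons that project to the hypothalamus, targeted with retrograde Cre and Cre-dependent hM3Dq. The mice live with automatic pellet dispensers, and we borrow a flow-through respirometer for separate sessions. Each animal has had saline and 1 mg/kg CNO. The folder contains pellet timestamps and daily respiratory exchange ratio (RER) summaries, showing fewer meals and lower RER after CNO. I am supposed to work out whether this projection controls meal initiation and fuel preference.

If I wrote this up today, I might credit the projection with controlling meals when the mice were simply too cold and slow to visit the dispenser. At 1 mg/kg, hM3Dq activation can produce something like torpor, which reduces eating and shifts metabolism towards fat. Using each mouse as its own control does not protect me. Nor would receptor-negative animals, since the targeted cells would be causing it.

What I need most is a dose at which the mice stay warm and keep spending energy normally. I will expand the crossover to saline plus 0.03, 0.1, 0.3 and 1 mg/kg, with balanced order and washout. The lowest might suffice, but I have little basis for assuming that it transfers to this projection.

I want feeding and gas exchange recorded together, so the dispenser goes into a respirometry cage. Each mouse gets three days of habituation and three of baseline. I will note the ambient temperature, since being below thermoneutrality encourages torpor, and take thermal images before dosing, then 2 and 24 hours afterwards.

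From gas rates in ml/h, I will compute RER as VCO2/VO2 and kcal/h as (3.941 × VO2 + 1.106 × VCO2)/1000. RER only gives me proportions, so I also want fat oxidation, 1.67 × (VO2 − VCO2) mg/h. I need hourly bins, because expenditure can recover long before RER does.

The meal analysis will use the smallest effective dose that leaves expenditure and temperature intact. Stronger doses get their own panel. If the effects never separate, I will describe them jointly.

Then I will withdraw food an hour before daytime dosing to see whether RER drops past the saline plateau, although delayed gastric emptying could still contribute. A conditioned taste avoidance test will address malaise.

For now, my summary can only say that meals and RER fell at 1 mg/kg and that torpor-like suppression was not excluded.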